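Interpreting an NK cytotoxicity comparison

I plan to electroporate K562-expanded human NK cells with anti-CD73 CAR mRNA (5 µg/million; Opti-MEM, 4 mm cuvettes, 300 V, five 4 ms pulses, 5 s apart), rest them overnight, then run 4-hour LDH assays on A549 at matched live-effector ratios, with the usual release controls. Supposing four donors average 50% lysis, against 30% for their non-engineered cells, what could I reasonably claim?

The pulses, at 750 V/cm, will probably kill some NK cells, which could leave the engineered wells short of effectors. However, most of that loss occurs during the overnight rest, and matching live counts afterwards corrects for it. Lingering injury would tend to reduce killing and understate the advantage.

Damaged effectors also leak LDH, which the assay cannot distinguish from A549 LDH. At high effector ratios this could be substantial, but fresh assay medium removes the overnight accumulation, and effector-only wells for each preparation subtract continuing leakage, including any fratricide of CD73-positive NK cells. To explain the gap, additional effector death occurring only on target contact would have to supply a fifth of the releasable target LDH within four hours. That is unlikely with recovered cells.

The handling might also stimulate the cells. Brief exposure to Opti-MEM should do little, but transcribed RNA can trigger innate sensors, and untreated controls experience neither RNA nor pulses. These effectors are already strongly activated by K562 expansion, though, so a further 20 points from nonspecific stimulation is less plausible than recognition of CD73, which A549 expresses.

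The reasonable claim is that anti-CD73 CAR mRNA-engineered NK cells kill A549 more effectively than donor-matched non-engineered cells in this short assay, by about 20 percentage points at the tested ratio. CAR recognition is the likeliest explanation. Stating CD73 specificity as demonstrated would additionally require an irrelevant-CAR mRNA control or CD73-knockout targets.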